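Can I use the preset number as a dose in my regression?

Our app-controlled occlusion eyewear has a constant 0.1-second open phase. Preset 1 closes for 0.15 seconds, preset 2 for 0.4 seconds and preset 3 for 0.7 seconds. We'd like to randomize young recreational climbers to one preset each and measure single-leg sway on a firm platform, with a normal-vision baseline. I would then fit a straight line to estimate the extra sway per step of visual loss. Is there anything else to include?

Enter the presets as categories. A straight line assumes that every step adds the same amount of sway, and you haven't shown that it adds any. With other strobe goggles, a longer blackout presented after a shorter one can leave young adults' firm-surface single-leg sway no higher. The cause is unsettled. Giving each climber one preset removes practice between presets, but a plateau remains a risk with your eyewear.

Your slope also wouldn't measure visual loss alone. Occlusion is closed / (open + closed), and frequency is 1 / (open + closed). Your presets give 60% at 4 Hz, 80% at 2 Hz and 87.5% at 1.25 Hz, so flicker slows as occlusion rises. Put both in your report.

Before randomizing, pilot the presets in separate climbers, counterbalancing where safe and including eyes-open and eyes-closed stands. Compare sway velocity and failures. In the main analysis, compare percent change from normal vision between presets, and count failures there too.

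Call the presets graded steps only if each higher one proves reliably harder regardless of order.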